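Structural biologists might reasonably expect that blocking a protein's final shape will preserve its initial one. In the herpes protein gB, however, helix-breaking prolines yield an open intermediate. The initial and final shapes both contain a straight central helix, so the substitutions probably penalize both.

Cell biologists might likewise trust an influenza polymerase mutant to lack only its grip on RNA caps. One such mutant moves faster through the nucleus, probably partly because it also loses contact with a host enzyme. Another keeps that contact and moves normally. In both fields, a supposedly selective change takes something else with it.

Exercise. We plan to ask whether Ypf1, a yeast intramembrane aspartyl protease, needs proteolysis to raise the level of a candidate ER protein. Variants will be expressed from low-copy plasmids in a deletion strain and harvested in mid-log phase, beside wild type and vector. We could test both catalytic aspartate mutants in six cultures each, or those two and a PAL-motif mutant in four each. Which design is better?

Solution. The first design offers precision, but both its mutants disturb the same pair of residues. Like the gB helix, that pair may be needed twice over, since in the related protease SPPL2c it also helps bind and protect an uncleaved partner. Whether this happens in yeast is unknown. If it does, both mutants resemble the fast polymerase, losing a contact along with an activity, and we would wrongly declare proteolysis essential.

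Choose the second design. The PAL mutant keeps both aspartates and could be the counterpart of the cleaner polymerase mutant, but it needs validating. Try several substitutions, and keep one with normal expression and localization that cannot cleave a known substrate. Then measure target abundance and co-immunoprecipitation for all variants, correcting for target recovered. Loss of the increase in every mutant favours proteolysis only if binding survives. If the PAL mutant keeps the increase while the aspartate mutants lose both it and binding, favour protection without cleavage.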